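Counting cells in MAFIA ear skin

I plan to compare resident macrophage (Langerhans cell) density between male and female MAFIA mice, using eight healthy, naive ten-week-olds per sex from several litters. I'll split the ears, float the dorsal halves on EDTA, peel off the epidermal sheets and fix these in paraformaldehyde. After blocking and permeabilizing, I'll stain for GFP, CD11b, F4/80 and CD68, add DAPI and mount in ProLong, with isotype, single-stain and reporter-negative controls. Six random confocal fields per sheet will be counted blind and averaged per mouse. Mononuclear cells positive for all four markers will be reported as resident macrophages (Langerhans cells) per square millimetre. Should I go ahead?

None of these four markers is unique to Langerhans cells, so I need to consider what else could be counted. The MAFIA reporter follows Csf1r promoter activity, and dermal macrophages can share GFP, CD11b, F4/80 and CD68. In whole skin that would be a serious ambiguity, but you are peeling the epidermis away from the dermis. In healthy mouse epidermis, Langerhans cells are essentially the only myeloid population, and the neighbouring dendritic epidermal T cells should not meet your four-marker definition. Adding langerin would therefore contribute little.

Recruited monocytes could blur that picture, particularly if males had ear wounds from fighting. These animals are healthy and naive, though, so substantial infiltration is unlikely. The transgene's depletion system should also be inactive without the dimerizing drug.

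I also wonder whether requiring four positive signals could turn a sex difference in brightness into an apparent difference in number. That would require an appreciable share of cells to fall below detection in one sex. Resting Langerhans cells normally express all these markers, antibody staining strengthens the GFP signal after fixation, and permeabilization exposes intracellular CD68. Your single-stain, isotype and reporter-negative controls address bleed-through and background, so I see no particular reason to expect selective undercounting.

Male and female skin can differ in thickness, which could affect antibody penetration or cell recovery from a digest. Thin epidermal sheets counted in place largely avoid both problems. Using the dorsal half at the same age keeps the site comparable, and density per square millimetre suits cells arranged in a roughly single-layered network. Their ancestry and local self-renewal also justify calling them resident macrophages.

I would go ahead as planned. I am fairly confident that the risk of misidentification or a sex-dependent counting bias is low, and that the counts will reflect Langerhans cell density in the dorsal ear epidermis of these mice.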